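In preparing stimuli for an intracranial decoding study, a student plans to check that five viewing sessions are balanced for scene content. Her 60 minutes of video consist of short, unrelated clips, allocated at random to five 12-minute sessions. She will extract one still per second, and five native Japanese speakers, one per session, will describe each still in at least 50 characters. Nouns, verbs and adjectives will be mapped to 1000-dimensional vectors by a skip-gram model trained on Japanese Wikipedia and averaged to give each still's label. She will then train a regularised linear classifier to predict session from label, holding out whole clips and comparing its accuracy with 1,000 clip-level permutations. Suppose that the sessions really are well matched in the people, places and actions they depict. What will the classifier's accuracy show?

The classifier sees only averaged word vectors, which respond both to what a still contains and to the words chosen to describe it. Because each session has its own annotator, session and writer are perfectly confounded. The useful question is therefore what would happen with no content difference at all.

One writer may habitually use "woman" where another uses "person", mention colours and backgrounds, or end sentences with "is shown" or "can be seen". Japanese adds choices between kanji and kana spellings, which can receive different vectors. Keeping only nouns, verbs and adjectives removes particles but retains most of these habits. Embeddings place synonyms close together without making them identical, and the 50-character minimum may encourage stock phrases as padding.

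These habits need not outweigh scene content to matter. They need only shift each writer's vectors consistently in some direction. A description of this length contains roughly 10 to 20 retained words, so even one or two habitual choices contribute appreciably to its average. With 720 stills per writer and 1,000 dimensions, a regularised linear classifier is well placed to find that shift.

Similarity between neighbouring stills could also inflate accuracy, but holding out whole clips deals with that. It does not remove writing style, which appears in both training and test clips. The permutations break the link between writer and session, so they will give accuracies near 20% and leave the style effect looking significant.

Accuracy will therefore very probably be well above the 20% chance level even though the sessions are well matched. It will show that the annotators are distinguishable and cannot be read as content imbalance. The student should have all five annotators describe every still and average their vectors, or distribute each annotator's clips equally across sessions, before running the test. Centring each existing annotator's vectors would not rescue it, since that would also erase any real differences between session means.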